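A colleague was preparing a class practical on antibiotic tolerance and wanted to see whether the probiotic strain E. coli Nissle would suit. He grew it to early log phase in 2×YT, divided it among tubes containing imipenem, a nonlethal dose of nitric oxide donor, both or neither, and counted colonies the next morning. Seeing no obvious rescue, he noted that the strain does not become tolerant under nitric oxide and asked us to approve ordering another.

That verdict blames the strain for something the broth may have caused. In 2×YT, cells probably keep enough proton motive force under NO to stay vulnerable. Before replacing Nissle, he should grow and treat it in minimal medium with 0.4% glucose alongside 2×YT, leaving the doses unchanged. Both sets need a sublethal CCCP control, around 50 µM, to demonstrate that rescue is possible, and a DiSC3(5) reading, which rises with depolarization. If NO depolarizes and rescues more on glucose, he can keep the strain and change the class recipe.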